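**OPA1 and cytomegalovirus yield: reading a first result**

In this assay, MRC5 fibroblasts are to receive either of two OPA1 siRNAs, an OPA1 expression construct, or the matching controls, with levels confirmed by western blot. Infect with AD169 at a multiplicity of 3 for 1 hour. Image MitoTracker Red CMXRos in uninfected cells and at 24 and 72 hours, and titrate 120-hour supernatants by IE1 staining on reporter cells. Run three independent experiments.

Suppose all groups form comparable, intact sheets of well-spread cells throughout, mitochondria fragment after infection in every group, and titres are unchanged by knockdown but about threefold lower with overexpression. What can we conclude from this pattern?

Raising OPA1 modestly reduces the yield of infectious virus, while normal OPA1 levels are not needed for a full yield under these conditions.

A threefold fall could arise simply from having fewer or sicker producer cells. That would require substantial cell loss or damage specific to overexpression, however, and the sheets remain comparable throughout. The matching control also accounts for the effects of introducing the construct. Provided the fall recurs across the three experiments, it is reasonable to attribute it to excess OPA1.

Unchanged titres with two siRNAs, both confirmed by blot, show that the virus tolerates substantial depletion, although residual protein could still contribute. This does not conflict with the overexpression result, since a protein can be inhibitory in excess without being limiting at its usual level.

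Mitochondria fragment in every group, so extra OPA1 does not prevent infection-induced fragmentation, and the lower yield cannot be credited to a preserved network. The 120-hour titre measures overall output and leaves open which step of the cycle is affected.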